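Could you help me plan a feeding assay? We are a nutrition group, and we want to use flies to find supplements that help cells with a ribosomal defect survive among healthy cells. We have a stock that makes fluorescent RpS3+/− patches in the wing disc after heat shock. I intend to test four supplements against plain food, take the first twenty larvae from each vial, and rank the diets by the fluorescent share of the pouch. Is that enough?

Your ranking could reward whichever vial happened to supply the most females. These Minute cells hold substantially less of the pouch in males, even though apoptosis at patch borders is not detectably different. Neutral clones lack this gap, and it remains with autosomal FLP, so unequal induction is an unlikely cause.

Sort larvae before dissecting, using the large, translucent testes to recognise males. Choose one sex for the whole assay, or rank the diets separately for each. Put plain-food controls of that sex in every heat-shock batch, and compare fluorescent area divided by pouch area against those controls.

Since your question concerns survival, add an apoptosis stain and image right through to the basal surface. Count the fraction of Minute cells dying within about two cell diameters of healthy neighbours, and count patch centres separately. A supplement that enlarges patches without changing border death probably affects growth. One that reduces border death may leave area unchanged.

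Evidence for the sex gap comes from one laboratory, so measure its size using brothers and sisters from one plain-food vial.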